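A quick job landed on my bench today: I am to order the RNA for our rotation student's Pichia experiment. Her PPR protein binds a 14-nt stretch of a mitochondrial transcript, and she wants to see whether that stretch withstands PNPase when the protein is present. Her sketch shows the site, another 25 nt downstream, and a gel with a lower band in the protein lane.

That lower band might never appear. Once PNPase gets hold of a tail, even one of about 8 nt, it can carry on through a bound site. I'll order the RNA ending 0–1 nt after the site and have her score how much stays full length against a protein-only lane. Finding the protein's edge is a separate job for Dis3 and tailed RNA. I'm leaning on one protein's behaviour, and reports elsewhere are mixed, so she should try her version alongside mine, with BSA controls to confirm digestion.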